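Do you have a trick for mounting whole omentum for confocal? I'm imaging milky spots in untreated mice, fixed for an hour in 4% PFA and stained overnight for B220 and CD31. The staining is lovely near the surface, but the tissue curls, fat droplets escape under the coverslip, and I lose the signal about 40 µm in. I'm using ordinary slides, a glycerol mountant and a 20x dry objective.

Fix it flat and mount it with a spacer, which should stop the curling and keep the coverslip from bursting adipocytes. The 40 µm limit is a separate, optical problem: fat scatters light, and a dry objective adds aberration as you focus deeper.

- Spread the fresh omentum in PBS and pin it gently on a silicone dish before your usual hour in PFA. For tissue that has already curled, cut small pieces and trim away the thickest fat.

- Use a 0.2 to 0.5 mm adhesive spacer, or stacked coverslip strips, so the glass just touches the tissue. Mounting between two No. 1.5 coverslips lets you flip it and image both sides. Milky spots are mostly superficial, so this may be all you need.

- Equilibrate in 50% and then 80% glycerol for about an hour each, and use a non-setting mountant, since hardening ones compress the tissue.

- Borrow a 20x or 25x glycerol or multi-immersion objective and adjust its correction collar. Take 1 to 2 µm steps and increase laser power with depth.

To check whether antibody penetration also limits you, add DAPI and look at a side view of the stack. If nuclei stay sharp where B220 and CD31 disappear, stain for 48 to 72 hours at 4°C with rocking in 0.3% Triton X-100 and 1% BSA. If everything fades together, it's the optics.

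If you need whole spots buried in fat, clear the tissue with ethyl cinnamate. After staining, briefly postfix, dehydrate through 30%, 50%, 70% and two changes of 100% ethanol for about 30 minutes each, then clear for an hour or two and image in the same liquid. Use dyes such as Alexa Fluor 555 and 647, because PE and APC tolerate ethanol poorly, and use glass spacers, as the solvent attacks some plastics and adhesives.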